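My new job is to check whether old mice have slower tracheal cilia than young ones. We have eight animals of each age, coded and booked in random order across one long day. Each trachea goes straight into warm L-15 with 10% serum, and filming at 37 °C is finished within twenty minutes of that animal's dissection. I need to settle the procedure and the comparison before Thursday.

Most people would film several fields per trachea, average them for each mouse and compare the two ages. Is there any reason for me to do more?

The long day gives me pause, because excised trachea changes while it waits. Over hours, cilia slow in salt solutions without glucose, and they speed up with glucose or in rich medium. If I were dissecting everything at breakfast and filming until evening, I would have to choose the holding bath carefully and match the samples for time since dissection.

However, the clock starts afresh with each mouse. Every trachea is finished within twenty minutes, in warm complete medium, so that slow change has no time to develop. I gain nothing from a new bath or a twelve-hour pilot.

I will keep the L-15 and record one-second clips at about 300 frames per second, with the usual longer clips for beating cell counts and bead movement. Then I will compare the mouse averages with Welch's t-test and report the difference with its confidence interval.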